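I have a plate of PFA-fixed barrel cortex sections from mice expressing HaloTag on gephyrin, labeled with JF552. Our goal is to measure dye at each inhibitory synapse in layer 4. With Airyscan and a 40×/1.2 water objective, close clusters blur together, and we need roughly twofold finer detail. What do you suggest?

Swell the sections twofold in a gel, using pure water and no softening. Standard protocols digest or denature the tissue, but gephyrin is your dye's only link to the gel, so those treatments could bias intensities downward. Nor do you need PBS to restrain swelling, because unsoftened sections only about double with this recipe.

Start with an hour in acryloyl-X at 0.033 mg/ml in PBS. Next, shake for half an hour on ice in PBS containing acrylamide (2.7 M), sodium acrylate (0.2 M), bis-acrylamide (0.2 mg/ml), APS and TEMED (2 mg/ml each) and 4-hydroxy-TEMPO (20 µg/ml). Cure in chambers at 37°C for an hour, trim, and give three one-hour changes of water. Secure each gel in a glass-bottom well with silicone grease and a coverslip. Acquire at about 57 × 57 × 230 nm, then segment clusters and subtract nearby background.

Keep the recipe together, since some labs see cracking in water with other formulations. Before committing the plate, image one section before and after to assess distortion, expansion and summed fluorescence above background.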